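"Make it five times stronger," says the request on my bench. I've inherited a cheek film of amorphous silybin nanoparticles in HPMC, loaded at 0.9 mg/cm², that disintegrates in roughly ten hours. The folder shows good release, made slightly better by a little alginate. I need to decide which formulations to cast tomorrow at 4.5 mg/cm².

Carrying the alginate recipe forward is tempting, but its benefit may vanish at high loading, and swapping plasticizers is no better bet. Five times the payload could release fewer milligrams, perhaps under half as many, probably because dissolved drug accumulates and precipitates in the slow-clearing gel. That isn't established for silybin, so I'll cast three films: the original, high-load HPMC and high-load hydroxypropyl starch. I'll time their disintegration and follow milligrams released per square centimetre in ample medium. If high-load HPMC falls below the original, I'll pursue the matrix that breaks up sooner.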